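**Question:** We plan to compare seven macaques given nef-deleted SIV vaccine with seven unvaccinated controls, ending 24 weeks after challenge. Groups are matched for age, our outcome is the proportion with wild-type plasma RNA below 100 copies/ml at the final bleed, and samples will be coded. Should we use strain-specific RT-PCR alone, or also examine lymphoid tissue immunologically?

**Best answer:** A single distant endpoint misses things that rise and then subside. Some of your vaccinees may well become infected and suppress the virus before that bleed. If you were counting animals that had never been infected, this could inflate your total, and you would want Nef-specific T cell assays and wild-type Nef staining.

Your outcome, though, is plasma load at week 24. An animal that suppressed infection below your threshold meets it just as truly as one that escaped infection. No tissue finding could change either score.

Use RT-PCR alone, compare the proportions, and report them as animals below 100 copies/ml at week 24.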